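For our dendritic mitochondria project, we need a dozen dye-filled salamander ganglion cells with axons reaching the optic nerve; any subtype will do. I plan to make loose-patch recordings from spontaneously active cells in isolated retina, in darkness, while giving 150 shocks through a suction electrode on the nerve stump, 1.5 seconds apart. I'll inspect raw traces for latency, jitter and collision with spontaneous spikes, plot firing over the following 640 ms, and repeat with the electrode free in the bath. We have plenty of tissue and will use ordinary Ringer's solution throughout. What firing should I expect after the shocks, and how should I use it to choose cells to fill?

In a cell whose axon reaches the stump, we expect one antidromic spike per effective shock, at a nearly fixed latency of several to perhaps a few tens of milliseconds. Firing need not then return straight to baseline. We are activating many ganglion cells together, and gap junctions can pass that activity to neighbours and to inhibitory amacrine cells. In ordinary Ringer's, we could therefore see brief extra firing, suppression lasting hundreds of milliseconds, both, or little change.

Could that lead us to fill the wrong cell? A spiking amacrine cell, or a ganglion cell with a severed axon, might be driven through coupling and give a convincing early peak in the firing plot. Even its jitter could be low. But we are also checking collision in the raw traces. A spontaneous spike travelling down the axon annihilates an antidromic one, whereas a response relayed by neighbours should generally survive. Failure at intervals too long for somatic refractoriness thus ties the response to the cell's own axon. A stimulus artefact would not collide, and the run with the electrode free in the bath provides a further check on artefact and stray current.

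We might instead see too few collisions. If a cell fires at 1 Hz and the useful window is 10 ms, 150 shocks give only one or two opportunities, so some slowly firing cells will remain undecided. However, each run takes under four minutes and tissue is plentiful, so we can move on. That favours more active cells, which is acceptable because any subtype will do. Likewise, any network effect outlasting the 1.5 seconds between shocks could shift the baseline, but would not imitate collision.

The risk of misidentification is small, and we can go ahead as planned. We fill cells with a reliable, fixed-latency spike that shows clear collision, and let the later excitation or suppression neither qualify nor disqualify them.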